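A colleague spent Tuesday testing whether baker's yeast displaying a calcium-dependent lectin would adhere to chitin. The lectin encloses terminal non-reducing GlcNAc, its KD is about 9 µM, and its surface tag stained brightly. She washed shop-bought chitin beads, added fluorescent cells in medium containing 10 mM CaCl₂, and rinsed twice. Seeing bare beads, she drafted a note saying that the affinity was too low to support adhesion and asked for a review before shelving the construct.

The conclusion is premature, because the beads may have offered almost nothing to bind. This pocket needs a chain's single non-reducing end, and washing does not uncover ends buried in crystalline chitin. Her affinity can be sufficient if several ends lie within reach of one cell.

She should repeat the assay with beads partly digested by *Trichoderma viride* chitinases, whose internal cuts generate fresh ends. The difference can be close to all or nothing. Conditions need working out, but she could begin with 0.1–1 mg/mL at pH 6 and 25 °C, withdrawing beads after 15, 60 and 240 minutes. Thorough rinsing will remove competing sugars.

Displaying and non-displaying yeast should each meet digested and untreated beads. She should compare attached/(attached + free) over about ten fields, without mistaking yeast clumps for adhesion, and adopt the lightest treatment giving intact beads and a clear strain difference.

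The explanation is inferred from a single lectin and bead source, which is another reason to retain the untreated beads. The construct should stay in use until she has that comparison.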